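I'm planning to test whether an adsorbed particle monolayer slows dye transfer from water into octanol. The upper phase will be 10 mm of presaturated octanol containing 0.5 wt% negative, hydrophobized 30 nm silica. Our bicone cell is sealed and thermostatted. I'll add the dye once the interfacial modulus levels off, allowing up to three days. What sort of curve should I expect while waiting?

Most people would worry about evaporation over three days, but your sealed cell takes care of that.

My concern is that stiffness at a boundary is standing in for coverage of it. When a probe cannot resolve adjacent layers, it assigns both to the one you had in mind. Optical recordings from a mouse heart's thin right wall can show a false delay, probably because tissue underneath contributes light. Your extra layer would be silica fallen from the oil. It would inflate the modulus, and you might credit a monolayer with slowing dye that was really crossing a thick bed.

Expect haze and a continuing climb, quite possibly with no plateau. The interface can repel negative silica, but the particles settle there anyway, apparently because water in the octanol lets them aggregate. At your loading, losing a fifth would deposit roughly 200 monolayers. Presaturation may bring this on sooner.

Before using any dye, stand dispersions in dry, partly wet and saturated octanol, and dry octanol over your aqueous phase, for three days. Match the cell's material and depth, and follow cloudiness and supernatant concentration. If water encourages settling, start dry and work before appreciable deposition. Also measure pendant drop tension against particle-free oil, ideally with positive particles as a control. If yours leave it unchanged, don't claim a monolayer.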